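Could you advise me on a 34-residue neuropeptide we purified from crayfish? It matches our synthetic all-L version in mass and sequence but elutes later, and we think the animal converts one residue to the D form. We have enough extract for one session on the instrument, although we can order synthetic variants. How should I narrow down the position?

Order a variant with a central D-residue before touching your extract. Compare its HCD spectra with the all-L version at each abundant precursor charge, and keep the charge that locates it. Lower charge sounds safer because protons move less, but it can lose the site despite excellent coverage. Then run the extract in replicate, divide by summed matched intensity, and subtract the reference. Your marker is the strongest significant y²⁺ gain, usually one or two bonds C-terminal to the inversion. The approach is unvalidated for your sequence, and a site near either end could escape it.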